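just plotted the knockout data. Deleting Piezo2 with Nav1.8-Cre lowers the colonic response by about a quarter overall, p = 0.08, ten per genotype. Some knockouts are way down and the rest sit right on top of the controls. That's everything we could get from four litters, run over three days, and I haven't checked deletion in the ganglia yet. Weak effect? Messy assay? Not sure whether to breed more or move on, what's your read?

Split it by sex before deciding. Deleting Piezo2 with Nav1.8-Cre can lower baseline colonic sensitivity in females while leaving males unchanged, so if you pooled both, my best bet is that your low knockouts are the females. That sex difference isn't firmly established and may depend on the assay. Next is incomplete deletion or misgenotyping, then a day or litter effect, then a modest effect plus noise, since ten points can easily look like two clusters.

Today, replot by sex, day and litter, with same-sex littermate controls alongside, and test the sex-by-genotype interaction. If controls also dip on one day, suspect anesthesia, balloon placement or calibration, and include day in the model. If you have several pressures, plot each, since Piezo2 loss may matter more at the low end.

Then regenotype everyone for Cre and the floxed, wild-type and deleted alleles, as germline recombination can affect controls too. Collect L6 to S1 and T13 to L1 ganglia and, blind to response, run BaseScope against the floxed exons with an Scn10a marker. Ordinary Piezo2 probes can detect the leftover transcript. If the mice are alive, retest them first, because low responders that stay low argue against assay noise.

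If sex tracks response, confirm it in a fresh cohort sized for each sex, since about five per group is only a lead. If deletion tracks response, fix the genotyping or breeding and repeat. If neither does, confirming an effect this size takes about 24 per genotype, so move on unless a partial contribution matters to your story. Keep a couple of breeding pairs going meanwhile.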